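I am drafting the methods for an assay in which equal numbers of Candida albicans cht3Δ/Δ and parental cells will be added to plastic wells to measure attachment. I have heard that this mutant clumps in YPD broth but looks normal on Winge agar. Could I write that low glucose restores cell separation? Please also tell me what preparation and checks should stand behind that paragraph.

Leave glucose out of the claim. Compared with YPD broth, Winge agar has a solid surface, no peptone, less yeast extract and less glucose, so no single difference can be credited. The growth conditions as a whole probably keep the defect from appearing, although clusters might instead form and then break up during harvesting.

You could write: "Without Cht3, mother and daughter cells remain attached in YPD broth at 30°C and 37°C. No separation defect is evident on Winge agar at 30°C, probably owing to the overall growth conditions."

Support your cell numbers as follows.

1. Count cell bodies in a few hundred particles of the mutant and its own parent. Divide cells by particles to get m. Each cluster yields one colony or cytometer event, so those counts run about m-fold low.
2. If the mutant clusters, try the whole plate preparation before changing any part. Grow both strains for 24 hours at 30°C on 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v.
3. Restreak on fresh plates for 14 hours, then collect, wash and resuspend in PBS. Add no broth subculture, and do not substitute liquid Winge, which is used to induce filaments.
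4. Grow both strains alongside in YPD broth at 30°C. Wash all four samples identically and score them blind.
5. Confirm that the broth-grown mutant clusters. If it does not, check the strain and your scoring.
6. If your assay lets growth resume in liquid, score again at the end, because separation may not last.

If the plate-grown mutant matches its parent, use those suspensions and report both values of m. If it still has more cells per particle, multiply each particle count by that strain's m and state that the inocula differed in clustering.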